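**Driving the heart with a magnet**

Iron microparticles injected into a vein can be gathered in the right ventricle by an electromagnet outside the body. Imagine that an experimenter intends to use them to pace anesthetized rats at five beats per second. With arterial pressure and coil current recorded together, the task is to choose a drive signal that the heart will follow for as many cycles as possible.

A captured beat arises when a pulse pulls the particles against the ventricular wall and provokes a contraction, seen as a synchronized pressure wave. Between pulses, blood removes particles, which makes a sustained pull seem sensible. Yet a holding current of one-quarter the pulse height, or off periods of just 40 ms, suppresses nearly all capture while adequate particles remain. The mechanism is unresolved.

After collection, therefore, apply square pulses for 40 ms in every 200 ms. Between them, bring the current to zero, using a low-coercivity core so that the field disappears.

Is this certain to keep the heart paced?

No. It produces capture, but typically for only 4–20 seconds, and these timings are not known to be the best. Weaker holding currents and intermediate gaps remain open questions.

To assess one, run it and then change to the brief pulses without adding particles. Improved capture rejects it. If neither works, examine particle load, magnet position and field. Anything else requires separate, freshly loaded animals, because fading disadvantages the second waveform. Until an alternative passes that comparison, use the brief pulses and accept the washout.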